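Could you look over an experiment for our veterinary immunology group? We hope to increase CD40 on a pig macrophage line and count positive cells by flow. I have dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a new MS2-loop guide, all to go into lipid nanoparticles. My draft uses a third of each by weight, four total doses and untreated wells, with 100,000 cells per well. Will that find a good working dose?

Mixing equal parts and varying the total is the customary design, but it carries the same surplus of MS2-p65-HSF1 (MPH) into every dose. That surplus can drive transcription regardless of targeting, so even a useless guide could produce a convincing dose response.

I would build the experiment around 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide, approximately 0.8 : 0.00625 : 1. Support for those amounts is narrow and comes from human cells, so test them in yours.

Make separate particles for each RNA. Leave the other two amounts alone while stepping MPH from 100 ng down to 0.1 ng, plus zero. Duplicate the entire series with a scrambled MS2-loop guide, since untreated wells cannot show what MPH does.

At each step, take targeting minus scrambled percent CD40-positive. Adopt the smallest MPH amount that gives nearly the widest gap and leaves scrambled cells close to baseline. Only then combine the RNAs in one particle and run your four doses, each with its scrambled partner. Should background return, cut MPH first and try it by itself.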